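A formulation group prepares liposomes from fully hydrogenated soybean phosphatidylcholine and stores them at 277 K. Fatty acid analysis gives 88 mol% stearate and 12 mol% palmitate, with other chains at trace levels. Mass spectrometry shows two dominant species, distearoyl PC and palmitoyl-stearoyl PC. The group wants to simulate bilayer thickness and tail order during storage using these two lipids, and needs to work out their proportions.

The usual approach keeps the dominant species, and its weakness is that it can overstate saturation and discard kinked chains that keep a natural mixture fluid. Restoring saturation and moving double bonds toward mid-chain can then help, though results are mixed and need checking against a complete model. This material is fully hydrogenated, so there are no kinks to lose, and ordinary chain counting suffices.

Fatty acid analysis detaches and pools the tails. A lipid with mole fraction xᵢ and Nᵢ tails, of which nᵢ are of a given type, contributes xᵢnᵢ to that type and xᵢNᵢ to the pool. The measured fraction is therefore f = Σxᵢnᵢ/ΣxᵢNᵢ.

Let p be the fraction of palmitoyl-stearoyl PC. It supplies one palmitate, and every lipid has two tails, so 0.12 = p/2 and p = 0.24.

Use 24% palmitoyl-stearoyl PC and 76% distearoyl PC. A gel at 277 K is expected for the real material too. Because gels equilibrate slowly, compare independent starting configurations and check their thickness against scattering data.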